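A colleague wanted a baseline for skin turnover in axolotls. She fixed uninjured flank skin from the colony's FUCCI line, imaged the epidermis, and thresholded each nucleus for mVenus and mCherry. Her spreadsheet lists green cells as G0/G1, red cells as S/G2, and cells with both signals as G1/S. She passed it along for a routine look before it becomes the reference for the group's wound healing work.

The G1/S column should be renamed "G1/S or G2/M." The axolotl reporter regains its green signal before division, producing a second overlap that lasts through mitosis. No threshold can tell her which overlap a nucleus belongs to.

To separate them, she needs fresh animals given EdU right up to fixation, for long enough to cover G2 plus M. Cells approaching division will then have taken up label during S phase, while those at G1/S will have none. A short exposure would leave both mostly blank. She should tally mitoses by chromatin first, then count labeled double-positives as G2/M and unlabeled ones as G1/S. The unlabeled count over all nuclei gives her G1/S baseline.

The roughly 9 hours that G2 plus M takes in spinal cord is only a starting guide for skin. Unlabeled mitoses call for more time, and many labeled green-only nuclei call for less. The size of her overcount is unknown in this tissue, and findings vary among laboratories, so she should also confirm the color order in live skin cells.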